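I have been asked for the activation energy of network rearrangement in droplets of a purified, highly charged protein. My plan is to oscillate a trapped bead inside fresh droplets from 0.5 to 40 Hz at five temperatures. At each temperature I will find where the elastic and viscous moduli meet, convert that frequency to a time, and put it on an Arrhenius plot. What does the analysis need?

The slope means something only if I follow the same process throughout. Some reconstituted condensates have two relaxation times, fivefold or more apart, and the inverse crossover moves toward the fast one once the fast viscosity passes about a quarter of the slow viscosity. If warming carries my droplets across that ratio, I would mistake the shift for part of an energy barrier.

So at each temperature I will fit both moduli together, first with one Maxwell component and then with two, using ω = 2πf:

G′ = Σ ηᵢτᵢω²/(1 + ω²τᵢ²)

G″ = Σ ηᵢω/(1 + ω²τᵢ²)

I will record the slow time τ₁ with its uncertainty, the fast time τ₀, and η₀/η₁. Wherever one component suffices, the crossover will do.

The slowest sample needs most attention. If its 1/τ₁ falls below my lowest ω, or τ₁ moves when I omit the bottom two frequencies, I must extend that sweep downward.

Where two components clearly win, I will use the stable τ₁ in my plot of ln τ against 1/T, and multiply the slope by the gas constant.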